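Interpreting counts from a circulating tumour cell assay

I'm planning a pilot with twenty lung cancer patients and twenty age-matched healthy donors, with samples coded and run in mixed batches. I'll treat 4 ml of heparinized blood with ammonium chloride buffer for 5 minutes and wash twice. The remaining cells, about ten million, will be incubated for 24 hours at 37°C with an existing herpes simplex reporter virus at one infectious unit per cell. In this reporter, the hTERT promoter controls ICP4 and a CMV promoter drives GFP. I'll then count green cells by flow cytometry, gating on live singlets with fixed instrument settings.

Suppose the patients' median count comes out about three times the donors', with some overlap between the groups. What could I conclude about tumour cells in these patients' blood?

Your cytometer detects GFP, and the CMV promoter can drive GFP in any cell the virus enters. The hTERT promoter restricts ICP4, and therefore replication, but incoming genomes can express GFP without replicating. Replication may brighten tumour cells, but a live singlet gate doesn't identify them.

Nearly all your ten million cells are leukocytes, and herpes simplex enters some readily, especially monocytes. Activated lymphocytes can also express hTERT. If just 0.01% turned green, you would have a thousand events, against a rough expectation of zero to tens of tumour cells.

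Healthy donors don't correct for this, because cancer, smoking, inflammation and treatment alter leukocyte numbers, composition and activation. Those differences could plausibly produce a threefold higher median, with overlap, without any tumour cells present.

You could therefore conclude only that patients' blood yields more GFP-positive cells, most likely mainly leukocytes. It would establish neither the presence nor the number of tumour cells. Add CD45 and myeloid markers to exclude leukocytes, include uninfected aliquots for autofluorescence, and spike tumour cells into donor blood to establish brightness and recovery. Then sort the GFP-positive, CD45-negative candidates and confirm them by cytokeratin and morphology or, better, a tumour-matched mutation.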